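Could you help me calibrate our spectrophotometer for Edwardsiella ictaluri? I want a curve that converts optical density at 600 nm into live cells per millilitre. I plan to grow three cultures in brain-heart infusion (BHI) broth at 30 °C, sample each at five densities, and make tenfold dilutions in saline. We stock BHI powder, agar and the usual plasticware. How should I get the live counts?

Any colony count asks a cell to multiply with no others near it, and a thriving broth culture doesn't tell you whether it can. A medium may hold a little of something harmful, which a crowd of cells clears between them but which overwhelms a cell on its own. Dilution then removes the protection just as the cells become few enough to count.

Your natural choice would be to set BHI with agar, but E. ictaluri can form patches on that medium instead of colonies. The culprit is probably peroxide, formed during autoclaving or in the light. Your dense spots would be unreadable and your sparse ones could come up short, by an unknown amount. Every suspension later adjusted with that curve would then hold more live cells than you thought.

Do the counts on BHI agar containing bovine liver catalase at 100 U/mL, which restores separate colonies, although experience is limited to one strain. Cool the autoclaved agar to 45–50 °C and add freshly dissolved, filter-sterilized enzyme, 40 mg per litre for a 2,500 U/mg powder. Pour promptly and store the plates cold and dark.

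Spot your dilutions, incubate at 30 °C, and read the next morning and at 48 hours to see when counts settle. They should fall about tenfold per step. Use supplemented plates for every point on the curve, and as the reference for any selective agar you adopt later.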